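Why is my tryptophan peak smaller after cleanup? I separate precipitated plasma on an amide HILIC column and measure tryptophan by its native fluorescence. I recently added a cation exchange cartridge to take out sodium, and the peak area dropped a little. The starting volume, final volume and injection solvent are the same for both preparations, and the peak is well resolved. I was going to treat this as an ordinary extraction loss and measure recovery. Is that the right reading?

Yes, measure recovery as you planned.

Areas become harder to interpret after desalting when the detector is an electrospray mass spectrometer. There, sodium both forms adducts and suppresses ionization. Taking most of it away can even enlarge the sodium adduct peaks of polar amino acids eluting after it, so an area change mixes recovery with changes in the source.

You are measuring fluorescence. Nothing is being sprayed, so neither ionization efficiency nor adduct fraction enters your signal. With matched volumes and a resolved peak in the linear range, a smaller area points to less tryptophan reaching the column.

Prepare replicates of three samples from one pool: unspiked plasma, plasma spiked before cleanup, and extract spiked with the same amount after cleanup. Then calculate from the areas:

Recovery (%) = 100 × (spiked before − unspiked) / (spiked after − unspiked).

If recovery is consistent and adequate for your purpose, carry your calibrators through the same preparation and proceed. If it is poor, check that you are collecting the flow-through along with the eluates.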